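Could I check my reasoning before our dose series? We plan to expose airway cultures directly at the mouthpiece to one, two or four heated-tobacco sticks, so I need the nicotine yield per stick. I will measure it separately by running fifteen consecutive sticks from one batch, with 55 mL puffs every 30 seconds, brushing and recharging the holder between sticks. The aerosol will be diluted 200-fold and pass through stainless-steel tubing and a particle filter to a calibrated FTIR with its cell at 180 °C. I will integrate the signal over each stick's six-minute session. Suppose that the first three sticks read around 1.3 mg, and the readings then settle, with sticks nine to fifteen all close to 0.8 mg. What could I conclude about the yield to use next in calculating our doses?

The tempting reading is that the first sticks were a start-up artefact and that 0.8 mg is the true yield. A plateau shows only that something has stabilised, though, so it matters whether the change lies in the measurement or in the device.

Stick variation is unlikely to give an orderly decline within one batch, and recharging rules out a draining battery. Nicotine does adsorb to tubing and filters, but clean surfaces becoming saturated would make readings rise, as would carry-over. Yours fall.

A filter accumulating condensate could behave differently. Much of the nicotine travels in droplets, and you specify 180 °C only for the cell. If the upstream path is cooler, collected glycerol and water could retain more nicotine as they build up. The 200-fold dilution favours evaporation, but does not guarantee complete transmission. Drift in dilution or spectral baseline could also lower the readings. In these cases your cultures, sitting at the mouthpiece, would receive more than the plateau suggests.

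Alternatively, the holder may really deliver less with repeated use. Brushing argues against loose debris, and recharging allows some cooling, although neither wholly excludes baked residue or a thermal effect. Even then, your exposures use only one to four sticks, so sticks nine to fifteen would represent the wrong condition if you start with a clean, rested holder.

The difference matters: four sticks would give 4 × 1.3 = 5.2 mg or 4 × 0.8 = 3.2 mg. Nor is the early value necessarily right, since it also passed through the sampling line.

You therefore could not adopt 0.8 mg from this run. I would set the doses by collecting directly at the mouthpiece on a Cambridge pad with a backup trap, fresh for each stick, and assaying nicotine chromatographically. Repeat the fifteen-stick sequence with the same puffing: a flat series would implicate the FTIR sampling system, while a falling one would implicate the holder. I expect a fairly flat yield nearer 1.3 mg, but am only moderately confident. Report that figure as nicotine emitted, since the cells will take up only part of it.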